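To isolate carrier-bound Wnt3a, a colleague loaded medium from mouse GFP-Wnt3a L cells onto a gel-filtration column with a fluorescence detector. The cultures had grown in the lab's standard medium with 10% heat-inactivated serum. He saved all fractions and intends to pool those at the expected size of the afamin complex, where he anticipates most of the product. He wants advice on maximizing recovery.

Most people would first adjust the column buffer or add detergent to reduce early-eluting material. That can alter the assemblies, and it misses a loss that happens during culture. Serum inactivated at 56 °C forms the Wnt3a–afamin complex poorly. The species that sediments at 7 S will therefore be scarce on a column too, and most Wnt3a should elute earlier as large assemblies.

He should grow matched cultures using a single serum lot in three forms: unheated, heated, and heated with purified afamin. He should inject equal volumes without concentration or detergent, subtract a trace from nonexpressing cells, and compare the area fractions of the early and afamin-containing regions. An afamin blot will help locate the latter. Columns dilute samples and can retain Wnt, so he should also check total recovery.

Unheated or supplemented serum should improve his yield, although around half the Wnt3a in the medium will still be assembled. Those early fractions deserve a reporter assay normalized to GFP, since the assemblies seem to retain activity and can be separated by Wnt-binding proteins.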